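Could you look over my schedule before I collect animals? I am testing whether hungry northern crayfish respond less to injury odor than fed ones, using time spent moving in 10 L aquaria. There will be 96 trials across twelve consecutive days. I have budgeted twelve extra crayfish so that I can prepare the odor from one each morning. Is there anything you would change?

Use three donors, including both sexes, because daily preparation confounds donor with day. Collect 100 mL of cut-site rinse from each in one session, filter, pool, and immediately freeze daily portions at −20°C. They should stay active for about a month. Thaw one each morning, dilute it tenfold, and give 20 mL per aquarium within about 3.5 hours. That provides 150 doses from a quarter of the animals. Success with freezing varies among labs, so confirm that your batch suppresses movement more than water does, both initially and throughout testing.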